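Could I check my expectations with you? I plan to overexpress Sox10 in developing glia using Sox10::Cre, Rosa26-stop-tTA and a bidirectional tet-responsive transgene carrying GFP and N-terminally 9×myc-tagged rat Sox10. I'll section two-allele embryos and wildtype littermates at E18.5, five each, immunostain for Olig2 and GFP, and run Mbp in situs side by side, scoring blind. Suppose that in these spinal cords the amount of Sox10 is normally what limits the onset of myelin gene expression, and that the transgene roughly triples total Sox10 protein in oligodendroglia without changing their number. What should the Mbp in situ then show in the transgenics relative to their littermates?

Let's draw the chain first. Cre removes the stop cassette, tTA switches on GFP and Sox10 in the absence of doxycycline, and Sox10 activates myelin genes. We'll take "two-allele" to mean two copies of the responder with both drivers present, consistent with the stated tripling. At E18.5, spinal cord Mbp expression is just getting under way, so there is plenty of room for an increase.

Could nine myc copies make the extra protein ineffective? They add roughly a hundred residues, which is substantial. But they sit at the N-terminus, leaving the dimerisation region, HMG box and more C-terminal activation domains intact, and rat and mouse Sox10 are nearly identical. Even at half the normal activity per molecule, we would have about twice the total activity. To erase the effect, the tag would have to make the protein almost inert or inhibitory, and nothing here suggests that.

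Next, does our tissue suit the assay? In situ hybridisation was established on fixed tissues, including embryos, and counting cells with it relies on probe access and abundant RNA in separable cell bodies. Heavily myelinated tissue complicates this because Mbp mRNA travels into the processes and the signals merge. Our E18.5 cord has little myelin and scattered positive cells, so it suits the method well. We should compare matching axial levels and stop colour development before it saturates.

With Sox10 limiting and oligodendroglial numbers unchanged, we should see premature Mbp expression in the transgenics. There should be more Mbp-positive cells per section, and more relative to Olig2 counts, most clearly in the ventral white matter and probably extending beyond the littermates' sparse pattern. Individual cells may also stain more strongly, although the increase need not be threefold.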